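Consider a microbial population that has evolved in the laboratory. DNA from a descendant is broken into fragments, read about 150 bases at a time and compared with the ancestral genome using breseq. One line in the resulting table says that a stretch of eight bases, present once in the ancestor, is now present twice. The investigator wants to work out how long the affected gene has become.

Suppose an insertion sequence of length E enters, duplicating a target of length t. The gene now contains target, element, target, and grows by E + t. Short reads cannot bridge the element, and its interior maps to copies elsewhere, so the report may retain only t. A true tandem duplication can thus produce the same entry.

Where elements are active, therefore, treat target-sized duplications as probable kilobase-scale insertions. Settle each case by checking whether reads enter element ends from both flanks, or whether flanking PCR shows growth far beyond eight bases.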